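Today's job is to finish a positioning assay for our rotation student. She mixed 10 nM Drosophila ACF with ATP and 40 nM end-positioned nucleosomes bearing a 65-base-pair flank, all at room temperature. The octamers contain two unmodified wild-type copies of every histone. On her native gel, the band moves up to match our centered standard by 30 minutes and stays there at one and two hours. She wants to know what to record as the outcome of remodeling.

Could this plateau be temporary? That is a concern when one acidic patch is defective and the intact one faces the flank, because limiting ACF can then take days to carry a seemingly centered octamer toward the far end. Her octamers are wild type on both faces, however, so there is no such imbalance, and centering is the expected destination. Neither a multi-day course nor an excess-enzyme comparison is needed. I'll quantify the bands as fractions of each lane, check the usual no-ATP control, and have her record the nucleosomes as centered.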